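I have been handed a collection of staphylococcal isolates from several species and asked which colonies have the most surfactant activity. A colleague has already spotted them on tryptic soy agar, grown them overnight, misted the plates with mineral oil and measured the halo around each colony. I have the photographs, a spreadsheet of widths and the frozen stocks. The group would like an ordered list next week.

Several species means different phenol-soluble modulins, and poorly soluble ones may stay beside the colony. My most active colony could therefore have a modest halo. That explanation is unproven, so I should check every isolate with an assay needing no travel across agar.

I will regrow them, vortex each unsprayed colony in 500 µL of water for 10 seconds, and put 20 µL on Parafilm beside water and 1% SDS controls. Wider drops after one minute mean greater activity. I will report both rankings, using drops for recoverable activity and halos for reach.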